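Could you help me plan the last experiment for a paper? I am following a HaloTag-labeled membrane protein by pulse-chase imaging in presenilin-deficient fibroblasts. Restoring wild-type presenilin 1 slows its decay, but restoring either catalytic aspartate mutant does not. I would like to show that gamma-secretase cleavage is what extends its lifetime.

Failed rescue by aspartate mutants is normally read as dependence on cleavage, but those residues may also bind and shelter an intact partner. Evidence comes from one related protease, so test it here. Repeat the chase with a PAL-motif mutant retaining both aspartates, after checking expression, localization, complex assembly, and loss of Notch cleavage. Alongside it, measure each variant's binding to your protein. Full rescue would show that cleavage is not needed. If every inactive variant binds without rescuing, your interpretation gains support. If none binds or rescues, the mechanism remains unresolved.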